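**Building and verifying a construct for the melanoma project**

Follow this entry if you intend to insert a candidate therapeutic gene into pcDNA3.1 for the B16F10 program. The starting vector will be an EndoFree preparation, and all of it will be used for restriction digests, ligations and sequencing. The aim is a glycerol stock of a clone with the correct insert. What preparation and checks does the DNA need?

Kit purification is enough for this job. Further cleanup matters when plasmid is injected into animals: empty EndoFree pcDNA3.1 given around established B16F10 tumors slows them despite testing below 0.1 EU/ml, whereas Triton X-114-extracted vector has minimal activity. This preparation will be used up in cloning and sequencing and will never reach an animal or immune cell, so follow the ordinary workflow.

1. Measure the DNA's concentration and absorbance ratios. An A260/A280 near 1.8 is expected, and a reliable concentration lets you set up the reactions correctly.
2. Run uncut and linearized samples on an agarose gel to confirm that the vector is intact and the right size.
3. Digest vector and insert with two enzymes that leave different, incompatible ends. This fixes the insert's orientation and limits vector reclosure. Check first that neither enzyme cuts within the gene.
4. Gel-purify both fragments, since leftover uncut vector transforms efficiently and produces empty colonies.
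5. Ligate at about three moles of insert per mole of vector. Include a reaction without insert to show the background.
6. Transform a standard cloning strain of E. coli and plate on ampicillin, which selects for the backbone.
7. Miniprep several colonies and screen them by diagnostic digest, so that you sequence only plausible clones.
8. Sequence the entire insert and both junctions, because a correct band pattern cannot exclude point mutations.
9. Freeze a verified clone in glycerol at −80°C and record its map. Any later animal work will start from a fresh preparation grown from this stock, with its own purification and matched empty vector.

Detergent extraction of the starting vector would cost time and DNA without changing the clone or anything later grown from it. Take the kit-purified DNA straight into the digests.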